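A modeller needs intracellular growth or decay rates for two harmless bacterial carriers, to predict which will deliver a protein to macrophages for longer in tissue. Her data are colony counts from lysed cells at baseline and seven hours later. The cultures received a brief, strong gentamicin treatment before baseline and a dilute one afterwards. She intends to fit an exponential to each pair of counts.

Let r be net intracellular growth and d the average additional loss from gentamicin that macrophages ingest. Then N(t) = N(0) × exp[(r − d)t], so her fit returns r − d.

The carriers' apparent difference is therefore (r₁ − r₂) − (d₁ − d₂). Unequal sensitivity can create a gap even when r₁ = r₂, and killing measured in medium does not supply d.

She must instead minimize d experimentally by killing briefly, washing thoroughly and incubating without antibiotics. If supernatants plated throughout contain few bacteria relative to lysates, her model can use r ≈ ln[N(t)/N(0)]/t.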